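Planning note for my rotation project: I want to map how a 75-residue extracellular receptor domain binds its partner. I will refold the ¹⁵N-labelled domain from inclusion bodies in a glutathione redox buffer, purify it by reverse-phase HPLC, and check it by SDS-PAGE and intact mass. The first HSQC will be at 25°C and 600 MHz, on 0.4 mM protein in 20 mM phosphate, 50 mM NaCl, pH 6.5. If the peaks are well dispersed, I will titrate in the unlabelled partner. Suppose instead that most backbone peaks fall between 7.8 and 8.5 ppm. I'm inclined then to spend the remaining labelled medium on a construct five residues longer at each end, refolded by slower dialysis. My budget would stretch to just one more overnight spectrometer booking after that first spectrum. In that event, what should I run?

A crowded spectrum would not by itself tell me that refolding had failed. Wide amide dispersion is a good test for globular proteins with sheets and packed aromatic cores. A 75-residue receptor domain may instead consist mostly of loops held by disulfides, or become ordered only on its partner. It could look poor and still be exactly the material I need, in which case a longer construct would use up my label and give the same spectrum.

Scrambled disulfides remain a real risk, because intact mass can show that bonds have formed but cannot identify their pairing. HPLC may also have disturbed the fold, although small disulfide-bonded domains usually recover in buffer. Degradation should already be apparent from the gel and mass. What would remain visible if the domain were folded but sticking to itself? Its rigid core would tumble with the whole aggregate and broaden out of sight, while mobile loops and ends could still give sharp peaks near 8 ppm. The first spectrum might therefore look disordered, and overlap would make missing peaks hard to count. At 0.4 mM this is a real possibility, and denaturing checks such as the gel and HPLC would not reveal it.

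Self-association should weaken as concentration falls, so I can test this without spending any label. I will run some of the existing protein through size exclusion in NMR buffer, seeing whether dilution, with a little mild detergent if needed, gives a monomer. The last booking then goes to one long HSQC at about 20 μM in the best condition. If dispersed peaks emerge, the domain is probably folded and I keep the preparation. If nearly all the expected peaks are sharp and still clustered, I will investigate disulfide pairing and boundaries.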